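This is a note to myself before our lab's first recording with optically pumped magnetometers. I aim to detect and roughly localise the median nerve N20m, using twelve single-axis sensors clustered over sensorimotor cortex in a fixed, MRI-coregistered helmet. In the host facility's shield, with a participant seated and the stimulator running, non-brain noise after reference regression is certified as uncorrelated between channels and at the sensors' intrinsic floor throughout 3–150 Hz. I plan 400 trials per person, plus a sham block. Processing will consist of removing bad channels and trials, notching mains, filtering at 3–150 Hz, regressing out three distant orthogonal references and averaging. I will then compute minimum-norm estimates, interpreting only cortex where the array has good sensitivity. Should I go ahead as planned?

Consider first whether 400 trials are enough. Assuming a typical sensor floor of 15 to 20 femtotesla per root hertz, your bandwidth gives roughly 180 to 240 femtotesla of noise per trial. Averaging divides that by twenty, leaving about 10. An N20m measured near the scalp is ordinarily a few hundred femtotesla. Background brain activity will raise the residual, but there should be a comfortable margin even after rejecting some trials.

The next concern would be interference that three distant references cannot remove, such as field gradients, movement effects or stimulator pickup. Regression can also inject reference noise into every channel. Either could leave a spatial pattern that minimum norm mistakes for cortex. However, your certification applies after regression, with a participant seated and the stimulator running, and finds uncorrelated noise at the intrinsic floor across your whole band. That removes the case for further cleaning. With only twelve clustered single-axis sensors, projecting out a uniform field could actually remove part of the brain signal.

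Could filtering manufacture or erase the peak? A 150 Hz cutoff will round it somewhat but leave it detectable, and the 3 Hz edge matters little for so brief a response. Ringing into the 20 millisecond window would need a substantial stimulus artefact, which the measurements with the stimulator running argue against.

Coverage is the remaining limit. Twelve channels cannot support fine or whole-brain localisation, and minimum-norm estimates are blurred and biased towards the surface. But the N20m is known to arise from a fairly shallow, largely tangential source in the posterior wall of the central sulcus, beneath your cluster. The fixed, coregistered helmet supplies the geometry, and you seek only a rough location within well-sampled cortex.

I am confident about detection and reasonably confident about localisation at that level. Go ahead as planned.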